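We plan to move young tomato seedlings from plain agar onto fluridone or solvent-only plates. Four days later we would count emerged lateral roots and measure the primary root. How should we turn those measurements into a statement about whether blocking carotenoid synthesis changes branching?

A transferred root consists of an older stretch bearing A laterals and a newer stretch bearing B. The treatment's effect on the total is therefore ΔA + ΔB, which can be near zero when the terms have opposite signs. In plate-grown Arabidopsis, fluridone can raise A while lowering B. In tomato that is only a risk, and higher density could come entirely from shorter roots. Separating the terms requires knowing their boundary. So mark each tip at transfer, record counts and lengths on both sides, and compare each stretch with its solvent counterpart, assuming neither direction.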